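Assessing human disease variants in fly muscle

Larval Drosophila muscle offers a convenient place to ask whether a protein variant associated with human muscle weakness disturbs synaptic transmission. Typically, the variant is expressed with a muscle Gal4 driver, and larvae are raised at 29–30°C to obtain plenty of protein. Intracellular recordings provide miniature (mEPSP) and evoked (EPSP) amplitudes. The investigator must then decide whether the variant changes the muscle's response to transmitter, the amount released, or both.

Use larvae carrying the driver alone as the baseline for judging the variant. At 30°C, a muscle driver can lower quantal size by a third or more, while quantal content rises by about half and keeps the EPSP nearly normal. A wild-type comparison blames these changes on the human protein. Demanding a difference from both controls is also unsafe, since a variant that abolishes compensation may bring quantal content back to the wild-type level.

1. Raise wild-type, heterozygous driver, transgene-only and experimental larvae together at each temperature. Choose 25°C when expression allows, although a smaller driver effect can remain. If RNAi is involved, give the driver control a neutral hairpin.
2. For each junction, divide mean EPSP by mean mEPSP to obtain quantal content.
3. Compare driver with wild type to learn how much compensation is already under way.
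4. Compare the expressed variant with the driver control. Compare transgene-only larvae with wild type to detect leak or insertion effects.
5. Divide experimental quantal size and content by the driver values, giving m and q. When m falls, q ≈ 1/m means full compensation, q between 1 and 1/m means partial compensation, and q ≤ 1 means no additional compensation.
6. If m is near 1 but quantal content falls toward wild type, consider both lost compensation and reduced baseline release.
7. Repeat apparent failures at 25°C, confirming expression because cooling weakens Gal4. Heat combined with receptor impairment can eliminate compensation without any specific homeostatic defect. Show that a comparable receptor impairment is compensated under your conditions, and check input resistance and bouton number, which can both fall with heat.

The evidence for these effects is narrow. The driver's mechanism is unknown, and heat has not been fully separated from stronger expression, so establish the offset and temperature limit in your own stocks.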